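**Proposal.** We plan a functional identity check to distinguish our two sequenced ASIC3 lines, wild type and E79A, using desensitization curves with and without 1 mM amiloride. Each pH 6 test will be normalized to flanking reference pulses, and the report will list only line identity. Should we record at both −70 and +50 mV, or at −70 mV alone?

**Review.** Rundown is the obvious concern, but your flanking pulses account for it.

More interesting is your reliance on a mutant's missing response, because one change can disable several functions and mislead us about which matters. Deleting a polymerase loop, for example, can also remove a DNA contact. E79A may similarly lose amiloride's midpoint shift through altered gating, which would undermine a claim about where the drug binds.

You are reporting only identity, however. Whatever makes E79A unresponsive, it remains distinguishable, and its displaced drug-free midpoint actually helps. Positive voltage would add work while nearly erasing the wild-type shift. Record at −70 mV alone, fit the curves as usual, and identify wild type by its clear acidic shift in amiloride.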